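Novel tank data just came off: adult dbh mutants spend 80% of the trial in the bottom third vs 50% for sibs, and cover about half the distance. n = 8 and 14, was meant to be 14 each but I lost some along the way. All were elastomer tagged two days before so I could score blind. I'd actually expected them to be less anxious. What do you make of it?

I wouldn't call this anxiety yet. Bottom dwelling with half the movement also describes an unwell fish, and my first suspicion is that the mutants hadn't recovered from tagging. Check what anesthetic you used, since tricaine at the usual 160 mg/L often kills adult dbh homozygotes. Whether survivors are still affected two days later is uncertain. Losing six mutants and no siblings is a result itself, and leaves you testing selected survivors.

- Check when those six died. Deaths during or just after tagging would strongly implicate the procedure, while earlier ones could reflect fin clip anesthesia, mating (which sometimes kills them) or general frailty.

- They could have a baseline motor, arousal or buoyancy problem. Larval dbh mutants are known to sleep more. See whether untagged mutants also sit low and swim slowly in their home tank.

- They could really be more anxious. In your existing tracks, that would look like freezing and darting with normal speed while moving, and probably some upward exploration over time. Steady slow swimming favors the other explanations.

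I'd retest the survivors in two to three weeks alongside their siblings, allowing for habituation in both. The cleaner test is a fresh, untagged cohort of about 15 per genotype, several weeks past fin clipping, with a colleague coding the tanks or videos to keep you blind. Clip that whole cohort singly at 80 mg/L buffered tricaine so the homozygotes survive. Hold off tagging more mutants meanwhile, as that dose isn't established for longer procedures.

If the difference persists, add a light/dark preference test and a home tank activity baseline before interpreting it as anxiety.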